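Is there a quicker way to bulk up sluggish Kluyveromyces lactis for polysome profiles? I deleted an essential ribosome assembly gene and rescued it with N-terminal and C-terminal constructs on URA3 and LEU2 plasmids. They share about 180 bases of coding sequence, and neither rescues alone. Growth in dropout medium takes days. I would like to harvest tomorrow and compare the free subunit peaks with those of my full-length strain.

Most people would move to YPD overnight, reasoning that cells cannot afford to lose either plasmid. However, the cells only need a working assembly factor. Your 180 shared bases offer a route for recombination to reconstruct the whole gene, after which one plasmid is enough. Such cells would outgrow the others and pull your profiles towards normal. A single night can be sufficient for intact protein to show up.

Stay in medium lacking both uracil and leucine, from the maintenance plate through to the harvest flask. That probably works by stopping recombinants that have dropped a marker. Measure the doubling time there, allow that time multiplied by log2(target OD/starting OD), and harvest in log phase. Use more flasks if you need more material, and give your control both markers and the same medium.

The evidence is slim and may not carry over to K. lactis, while recombinants with both markers could survive anyway. Check each harvest by immunoblotting for both fragments alongside the control, and throw out any showing a full-length band.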